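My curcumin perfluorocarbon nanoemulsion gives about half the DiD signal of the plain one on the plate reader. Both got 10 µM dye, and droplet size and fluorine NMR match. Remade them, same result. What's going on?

Most likely curcumin is dimming the DiD, which it can do even though their spectra are far apart. Neither dissolves in perfluorocarbon, so both crowd into the thin layer of surfactant and any oil. The mechanism is uncertain, but curcumin could quench directly or push DiD into dim aggregates. Matching size and fluorine NMR won't tell you about that layer.

Try 10 µM DiR (750/780 nm), which curcumin tends to leave undimmed. That may depend on the formulation, so confirm that matched curcumin and plain emulsions agree, neat and in twofold water dilutions to 1:16.

If you need DiD, dilute equal aliquots of both emulsions about 20-fold in ethanol, spin out any perfluorocarbon, and read at about 640/675 nm. Include DiD alone and with the matching curcumin concentration as controls.

1. If the extracts match, it's quenching within the droplets. Try 1, 2.5 and 5 µM DiD and use the highest loading, if any, where the emulsions agree.
2. If the curcumin extract is still half as bright, with lower absorbance near 645 nm, dye was displaced or degraded. Check filters and tubes for blue residue, premix DiD with the surfactant in solvent, and use more surfactant or less curcumin.
3. If curcumin also dims the solvent control, check your settings. It absorbs around 425 nm and shouldn't block light at DiD wavelengths.

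If a gap remains, give each emulsion its own standard curve, or compare uptake by fluorine NMR. For cell experiments, extract the dye before reading, because quenching can ease as droplets break down and a simple twofold correction could overestimate uptake.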